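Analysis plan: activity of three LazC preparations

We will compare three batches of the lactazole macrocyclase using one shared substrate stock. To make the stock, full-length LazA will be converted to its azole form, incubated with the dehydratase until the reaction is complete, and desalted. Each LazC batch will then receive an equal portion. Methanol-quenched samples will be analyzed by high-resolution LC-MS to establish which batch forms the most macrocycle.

Ordinarily we would integrate native lactazole, but that would miss most of this product. With LazC withheld, the dehydratase converts all five free serines despite the preinstalled azoles. Our primary signal will therefore be Dha4-lactazole (−18 Da, m/z 692.20, 2+).

We will verify that dehydration removed about 90 Da from the stock, rather than 72 Da, and also extract m/z 701.20 and 710.21. The latter should dominate only if LazC accompanies the dehydratase after azole formation. A control containing every enzyme from the outset will supply the native product.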